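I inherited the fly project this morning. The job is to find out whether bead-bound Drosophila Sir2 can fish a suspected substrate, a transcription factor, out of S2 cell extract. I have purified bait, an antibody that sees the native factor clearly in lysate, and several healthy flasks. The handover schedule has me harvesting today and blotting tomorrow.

That clear band tells me the factor is present, but the cells may already have deacylated it, leaving little that Sir2 holds tightly. Inhibitor added at lysis cannot reverse that, so harvest must wait. I'll give half the flasks 10 mM nicotinamide for 24 hours and the rest vehicle, then compare capture relative to each extract's input, with tag-only controls. I'm borrowing this exposure from limited mammalian work, so I'll check viability and the factor's acylation. Stronger binding would justify a direct deacylation assay before I call it a substrate.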